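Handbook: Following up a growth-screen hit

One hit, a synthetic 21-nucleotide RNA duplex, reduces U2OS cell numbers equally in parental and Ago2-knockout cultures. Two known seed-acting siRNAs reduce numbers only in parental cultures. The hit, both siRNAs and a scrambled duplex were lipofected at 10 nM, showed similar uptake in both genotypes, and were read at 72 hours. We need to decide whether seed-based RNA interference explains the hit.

A hasty demand for shRNA controls would delay a sound conclusion. Those are needed for vector-expressed RNAs, since expressed guides can outlast Ago2 loss when transfected siRNAs fail. This hit was transfected just like its controls.

1. Normalize to scrambled within each genotype to remove baseline growth differences.
2. Confirm that both siRNAs lost activity on your plates, because Ago2 dependence varies between labs' reports.
3. Report the hit's persistence as evidence against seed-based interference, because identically delivered controls were rescued.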